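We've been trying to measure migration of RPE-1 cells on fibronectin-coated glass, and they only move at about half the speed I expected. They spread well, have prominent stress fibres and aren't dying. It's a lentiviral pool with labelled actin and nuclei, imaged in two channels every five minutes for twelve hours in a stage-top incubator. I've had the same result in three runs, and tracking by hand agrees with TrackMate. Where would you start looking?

I'd start with the fibronectin. Migration is fastest at intermediate adhesion, and well spread, slow cells with prominent stress fibres may be gripping too tightly. Coat a multiwell glass dish with 1, 2.5, 5 and 10 µg/ml for an hour at 37°C, alongside your current condition. Seed about 3,000 to 5,000 cells per square centimetre and keep the time between plating and imaging fixed, since crowding and secreted matrix both affect speed.

Next is light, which can slow cells long before it kills them. In that same run, image a duplicate well using only transmitted light. If those cells are faster, drop the actin channel and track nuclei with low power, 2 by 2 binning and exposures around 50 to 100 ms. You can also plot speed against time in your existing movies today. A steady decline suggests light damage or deteriorating medium, whereas slowness from the outset favours adhesion or the cells themselves.

The third suspect is the actin label, because high expression of Lifeact and similar probes can stabilise filaments. Check whether the brightest cells are slowest, and include parental cells in the transmitted light comparison. If they outrun the pool, sort for dim cells or use the nuclear label alone.

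While you're setting up, measure the temperature in a dummy well, as the medium can sit several degrees below the controller reading. Check humidity and CO2 too, and use your normal growth medium, typically DMEM/F12 with 10% serum.

If parental cells remain slow across all coatings, check where your expected speed came from. Agreement with manual tracking won't catch a wrong pixel size or frame interval, and overlooked 2 by 2 binning would give exactly half the speed. More frequent sampling or excluding stationary cells also raises reported speeds. If calibration is right and the reference used different methods, your reproducible value may simply be your baseline.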